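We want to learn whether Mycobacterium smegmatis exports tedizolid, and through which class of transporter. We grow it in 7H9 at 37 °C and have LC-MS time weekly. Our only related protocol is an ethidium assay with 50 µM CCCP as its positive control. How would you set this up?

Be careful about borrowing an inhibitor whose credentials come from another substrate. Success with one molecule doesn't establish that it will expose transport of the next.

If CCCP left tedizolid unchanged, you might discard proton-driven pumps prematurely. In M. abscessus it can raise ethidium without raising linezolid, despite genetic evidence for such a pump. Nobody knows why, and for your pairing this is only a suspicion.

I would test genetically. Pick candidates across transporter families and deplete each by CRISPR interference for 18–24 hours, alongside a non-targeting guide. Fix half of each culture in 4% paraformaldehyde for an hour, then measure tedizolid accumulation. Calculate depleted over undepleted separately for live and fixed cells. A rise confined to live cells suggests efflux, while a rise in both suggests a leaky envelope. Finally, restore guide-resistant active or transport-inactive protein at similar levels. Only the active version should bring accumulation down.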